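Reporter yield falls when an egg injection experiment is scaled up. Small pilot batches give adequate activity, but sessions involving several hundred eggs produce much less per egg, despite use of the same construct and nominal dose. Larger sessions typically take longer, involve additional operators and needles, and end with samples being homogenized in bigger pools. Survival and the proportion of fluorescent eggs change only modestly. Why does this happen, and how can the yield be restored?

My first suspect is poorer extraction from the bigger pools, followed by drift in the injections. Similar survival and fluorescence rates do not exclude either, because an egg scores positive even when it makes little reporter.

Large pools often get less buffer and grinding per egg, leaving intact eggs and concentrated yolk that can inhibit the assay. Keep the pilot's pool size and buffer volume per egg, work on ice, and combine lysates only afterwards.

Long sessions also mean older eggs, so later injections reach fewer cells. Collect in staggered batches and inject each at the one-cell stage. Needles and operators vary in volume and placement, so calibrate drops in oil every 50 eggs or so and agree on a target, since yolk and cell injections can give very different yields.

To separate these, randomly divide eggs from one large session between pools of ten and one big pool, and assay a dilution series of each. If small pools restore the yield, fix extraction, and if dilution does, suspect inhibition or assay saturation. If neither helps, compare small pools labelled by time, operator and needle, and look for where activity drops.

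Meanwhile, run big sessions as several pilot-sized batches, each incubated at the pilot's density and harvested at the same age, with dead eggs removed before grinding.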